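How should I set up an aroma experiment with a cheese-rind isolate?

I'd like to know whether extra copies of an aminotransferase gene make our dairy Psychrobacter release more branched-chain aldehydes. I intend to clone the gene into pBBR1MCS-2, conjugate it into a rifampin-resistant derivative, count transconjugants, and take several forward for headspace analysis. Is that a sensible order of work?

A transconjugant count reflects cells that received the plasmid, kept it and grew under selection. An empty plate can therefore have nothing to do with your gene. For all its host range, pBBR1MCS-2 doesn't establish in some Psychrobacter strains, though the evidence is informal. Labs' results are mixed, and the unmodified vector works in Antarctic strain D2.

So put a check of your dairy strain ahead of the cloning. Conjugate empty pBBR1MCS-2 and, if you can easily get it, pPS-BR, a derivative carrying a native Psychrobacter replication region. Select on 20 µg/ml kanamycin plus 50 µg/ml rifampin. Count a vector as working only when no-donor and no-recipient controls stay blank and you can recover it from colonies identified as Psychrobacter.

Is the shuttle certain to work? No. It replicates in DAB_AL12R and DAB_AL43BR, but your isolate may differ, and a new replicon wouldn't cure a transfer, restriction or selection problem. Investigate those if both plasmids fail.

Stay with pBBR1MCS-2 if it passes. If only pPS-BR does, put your aminotransferase there and grow the aroma cultures with kanamycin.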